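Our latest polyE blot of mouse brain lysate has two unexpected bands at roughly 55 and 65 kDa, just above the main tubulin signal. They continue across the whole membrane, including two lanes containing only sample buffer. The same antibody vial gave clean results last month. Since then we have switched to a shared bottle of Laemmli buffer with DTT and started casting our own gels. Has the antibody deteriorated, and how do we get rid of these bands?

This is almost certainly keratin contamination, and your antibody is probably fine. Skin keratins run at about 55 to 68 kDa, and bands in buffer-only lanes point to a reagent. Rabbit polyclonals such as polyE often contain some antikeratin reactivity.

The shared Laemmli buffer or its DTT is my first suspect. Next come the gel solutions, plates, combs and running buffer, particularly if the lines are unbroken between lanes.

To tell them apart, blot one gel with the shared buffer, freshly made buffer with new DTT, and some completely empty wells. Bands only with the shared buffer identify that bottle, so replace it and freeze your own single-use aliquots. Bands everywhere implicate the gel or running buffer. In that case, wash the plates, combs and tank with detergent, rinse with ultrapure water and remake the solutions, wearing gloves throughout. A precast gel run alongside will help isolate the casting step.

Prepare new samples from your original lysate, since anything mixed with contaminated buffer will keep the bands. If traces persist, return to precast gels and try lowering DTT to about 10 mM, because reduction helps solubilise keratin. A secondary-only blot will also show whether changing the secondary would help.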